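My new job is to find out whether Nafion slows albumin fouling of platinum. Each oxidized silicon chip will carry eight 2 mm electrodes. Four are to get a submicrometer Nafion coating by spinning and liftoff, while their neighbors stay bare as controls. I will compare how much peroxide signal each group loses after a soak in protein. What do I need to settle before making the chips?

The comparison needs whole coatings and clean controls, so the liftoff comes first. My habit would be 1–2 µm of resist, since that already exceeds the film thickness. However, 15–20 µm helps spun Nafion pattern and lift off properly. That rests on informal experience, so I'll check for intact resist after coating, then complete, separate pads and clean gaps after stripping.

If thick resist meant major development or losing resolution I need, I'd compare it with thinner layers on scraps first. We already run AZ 4620 and these electrodes are large, so I'll use 15–20 µm.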